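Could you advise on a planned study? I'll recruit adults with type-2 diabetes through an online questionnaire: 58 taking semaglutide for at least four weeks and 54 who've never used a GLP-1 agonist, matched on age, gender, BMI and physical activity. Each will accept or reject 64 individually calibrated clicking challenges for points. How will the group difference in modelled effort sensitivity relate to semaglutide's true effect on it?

Your comparison will combine what semaglutide does with whatever distinguishes people who are prescribed it and stay on it.

Diabetes severity is the first concern. Semaglutide is often added when earlier treatment is insufficient, so users may have longer disease, more complications and more fatigue despite your matching. Calibration adjusts for clicking ability, but not for how aversive effort feels. As a rough illustration, a severity gap of half a standard deviation, correlating 0.2–0.3 with effort sensitivity, would bias the result by 0.1–0.15 standard deviations. That would barely trouble a large drug effect, but could hide or mimic a small one, which is the more plausible size here.

Selection could pull the other way. People who seek the drug may be more motivated, and those who stop because of nausea or fatigue are missing from your sample.

Finally, current BMI and activity can be consequences of treatment. Matching on them pairs users with controls who may have been lighter at baseline, and can remove part of any benefit mediated by weight loss. This matters little at four weeks but more after months.

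Your difference will therefore be an association that could overstate or understate the true effect, and these data alone cannot establish the net bias. With a 95% interval of roughly ±0.37 standard deviations, a null result would also leave modest effects open. Record diabetes duration, pretreatment HbA1c and weight, complications and other medication. For a causal estimate, randomize if possible, or test people before and after starting semaglutide alongside people starting another second-line drug.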